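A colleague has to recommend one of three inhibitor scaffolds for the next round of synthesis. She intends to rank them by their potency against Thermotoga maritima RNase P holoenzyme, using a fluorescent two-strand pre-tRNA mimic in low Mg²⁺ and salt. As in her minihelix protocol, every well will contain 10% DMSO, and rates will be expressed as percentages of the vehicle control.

Her ranking could rest on a suppressed reaction, and percentages would disguise that. Although high-salt minihelix cleavage withstands 30% DMSO, experience with the mimic assay allows only around 2%. She should first compare inhibitor-free rates in triplicate without solvent, with 10% DMSO and with 10% PEG 200, calibrating each against uncut and fully cut substrate. If DMSO preserves a clear solvent-free rate, it stays. If not, PEG 200 is the working substitute, though never directly benchmarked. Once activity and solubility hold in it, she should rank the scaffolds there, beside solvent-free controls.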